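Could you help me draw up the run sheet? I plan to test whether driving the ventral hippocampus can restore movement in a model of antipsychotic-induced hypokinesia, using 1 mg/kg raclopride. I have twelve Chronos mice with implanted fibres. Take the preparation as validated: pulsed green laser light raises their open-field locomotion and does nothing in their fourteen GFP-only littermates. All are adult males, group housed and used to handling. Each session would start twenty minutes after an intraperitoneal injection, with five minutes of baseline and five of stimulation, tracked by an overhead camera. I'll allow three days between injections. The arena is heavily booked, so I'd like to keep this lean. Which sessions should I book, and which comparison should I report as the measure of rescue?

Stimulation already raises locomotion in undrugged Chronos mice, so the new question is whether it does so under raclopride, and how much of the deficit it recovers. The tempting minimum is to run those twelve under drug and vehicle and leave out the GFP animals.

However, green laser light is also a visible, flashing stimulus and a source of slight warmth. It does nothing to locomotion in normally active controls, but a mouse made still by dopamine blockade can sometimes be roused by a salient cue. The validation does not cover that state, so sensory arousal could pass for rescue. GFP mice given raclopride address this directly. They also capture any change in drug effect between the baseline and stimulation periods.

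The injection brings restraint and discomfort along with the drug, so the reference for normal movement should be a vehicle session in the Chronos mice. GFP vehicle sessions would mostly repeat the accepted validation, and I would omit them. Tether drag is common to both groups, and three days should be ample for a short-acting drug to clear.

The arena itself causes habituation, but these mice have already been in an open field, each session has its own baseline, and the Chronos order can be balanced. Overhead tracking of distance is adequate for a claim about locomotion. Percentage changes would mislead with baselines near zero, so I would use absolute distances.

I would book 38 ten-minute sessions, comprising raclopride and vehicle for all twelve Chronos mice, six in each order and three days apart, and one raclopride session for each of the fourteen GFP mice, interleaved across both days. Report rescue as stimulation minus baseline distance under raclopride in Chronos mice, minus the same change in GFP mice, with its confidence interval. Use the Chronos vehicle baseline to confirm the deficit and show how much is recovered. I am fairly confident that this design tests restored movement, although it cannot show that stimulation specifically reverses the drug's mechanism.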